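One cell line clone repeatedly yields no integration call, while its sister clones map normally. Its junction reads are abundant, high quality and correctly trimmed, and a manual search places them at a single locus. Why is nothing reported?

Most likely an alignment filter is rejecting the reads, and I'd check for a whole-read identity cutoff first. Reads from one insertion share a flank, so a local difference from the reference can fail them all together, even though a manual search finds the locus.

The quickest test is to take twenty junction reads, align them with the pipeline's own reference and settings, and follow their names through each intermediate file alongside reads from a sister clone. Where they disappear separates the causes:

1. If they align uniquely but with clipping or mismatches, they are probably failing an identity or alignment-start rule. Rerun without the identity cutoff, relaxing the aligner's own threshold too. If the site returns, use BWA-MEM and filter on mapping quality and junction integrity instead. Many callers also require the genomic match to begin within a few bases of the vector end, which a small insertion or cell line variant can prevent. If so, relax that rule slightly. For paired reads, also check whether a local rearrangement makes the mates discordant.

2. If they have tied hits or a mapping quality near zero, it is the uniqueness filter. Alternate haplotypes, patch contigs and the X/Y pseudoautosomal regions all do this, while a manual search may use a different assembly or show only the best hit. Use a no-alt analysis set with the Y pseudoautosomal regions masked. For a true segmental duplication, report the hits separately as ambiguous.

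3. If they don't align at all, the locus may be masked or missing in the pipeline's reference. Use an unmasked or newer assembly that contains it.

4. If they align well and vanish at the calling or reporting stage, check the blacklist, the permitted chromosome names and the cross-sample contamination filter. The last can remove a real site shared with another sample, so rerun this clone alone. Also check that deduplication isn't collapsing identical reads below the minimum support, especially in restriction-based libraries.

After any change, rerun the sisters and a negative control to make sure that you haven't introduced false calls. If you can't alter the pipeline, confirm the site by junction PCR and Sanger sequencing, with parental DNA as the negative, and report it as manually curated.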